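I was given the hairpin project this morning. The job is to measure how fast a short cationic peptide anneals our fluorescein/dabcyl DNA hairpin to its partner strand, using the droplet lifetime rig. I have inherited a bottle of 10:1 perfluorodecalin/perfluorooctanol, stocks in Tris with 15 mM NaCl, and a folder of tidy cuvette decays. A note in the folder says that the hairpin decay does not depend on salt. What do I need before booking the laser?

That note tempts me to use the stocks as they are, but it describes a sample with no oil around it. In this carrier, a hairpin can give a distorted decay at low salt while behaving perfectly in bulk. I could end up calling that peptide activity.

Would extra salt screen repulsion and push DNA onto the droplet surface? It sounds reasonable, but the trend runs the other way, and raising salt restores the cuvette decay. The mechanism is unsettled, and I won't guess whether my decay would get faster or slower.

So I'll make 25 mM Tris, pH 7.5, with 150 mM NaCl and 0.2 mM MgCl2 for every aqueous syringe, and use 1 µM hairpin. Then I'll compare lifetimes and amplitudes between droplets and cuvette for hairpin and duplex, each with and without peptide, prediluting before mixing to avoid aggregates.

I can't assume that 150 mm-scale cuvette behaviour and droplet behaviour will agree for our construct at 150 mM NaCl, so I'll go higher in both formats if needed. I must also confirm that the peptide still binds. If it needs low salt, I'll try a better-passivating surfactant and redo the comparisons. Finally, an equilibrated sample must read the same all along the channel.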